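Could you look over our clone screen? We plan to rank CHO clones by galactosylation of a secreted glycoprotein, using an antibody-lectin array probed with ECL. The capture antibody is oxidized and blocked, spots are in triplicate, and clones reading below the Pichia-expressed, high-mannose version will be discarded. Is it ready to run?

Lectin binding to the capture antibody is the usual worry, but oxidizing and blocking covers that. My concern is that your zero is a material only presumed inactive. Any response it gives is deducted from every sample. Antiviral coatings can look useless beside bare steel for this reason, since the steel itself can reduce recoverable virus.

If your Pichia protein responds, you could discard good clones. ECL can bind yeast protein showing only high-mannose N-glycans, even more strongly than a galactosylated form. Labs disagree on this, so first compare yours with buffer-only spots.

Then make a negative by treating the CHO protein with β1-4-galactosidase, alongside a mock digest. Verify removal independently and confirm equal capture. Set the cutoff at the digested wells' mean plus three standard deviations, and keep clones that exceed it and lose signal on digestion.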